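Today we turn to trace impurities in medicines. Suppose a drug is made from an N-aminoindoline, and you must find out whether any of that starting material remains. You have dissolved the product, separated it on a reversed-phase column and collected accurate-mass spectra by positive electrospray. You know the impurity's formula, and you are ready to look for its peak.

Easily oxidised amines can reach the detector mostly two hydrogens short, so a narrow window on [M+H]⁺ may miss them. Subtract 2.01565 and plot that trace as well. For indapamide impurity C, lead with m/z 147.0917 and treat 149.1073 as weak support. The evidence comes from just one compound on one instrument, so let a fresh standard settle your choice. Then identify the peak by retention time. The lighter ion shares its formula with the protonated aminoindole degradant, and no amount of resolving power will tell them apart.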